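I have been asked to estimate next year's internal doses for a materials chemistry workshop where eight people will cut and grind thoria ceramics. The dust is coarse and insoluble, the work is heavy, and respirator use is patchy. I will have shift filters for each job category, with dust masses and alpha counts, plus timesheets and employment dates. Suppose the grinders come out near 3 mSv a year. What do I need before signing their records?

Above all, I need a measurement from the grinders themselves. In mineral sands workers breathing coarse, insoluble thorium dust, bioassay can imply several times the intake assigned from job-group air sampling. The reason is unsettled, and ceramic dust may behave differently, but at 3 mSv I should check.

First I will prepare the air figures. For dust loading L in mg/cm², the percentage of alpha counts lost is 30.3L − 4.90L² + 0.283L³, so I divide each count by (1 − loss/100). I will take arithmetic category means, because geometric means understate cumulative intake, and multiply concentration by hours and 1.7 m³/h. Any category with a geometric standard deviation of 2.5 or more needs review, and the grinders need repeated sampling. If our sampler is unsuited to coarse dust, I will first try one following the inhalable convention. I cannot assume these changes close any gap.

Next I will predict urinary thorium from the corrected records. If ICP-MS should detect it, I will request two or three 24-hour urines from about five of the most exposed people and from unexposed controls. Each background-corrected daily excretion, divided by the ICRP prediction for 1 Bq/day over that person's exposure period, gives intake in Bq/day.

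My starting assumptions will be Type S absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h. I will rerun with 5 and 15 µm, mouth breathing and different dissolution rates. Finer dust or mouth breathing lowers the inferred intake but raises dose per becquerel, while slower dissolution especially raises urine-based dose. None of this will tell me which intake is true.

If the estimates roughly agree, I will recheck occasionally. If urine gives lower values, I will examine respirator use and solubility before reducing doses. If it is consistently higher, I will have dust controls tightened and investigate the sampler and particle size.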